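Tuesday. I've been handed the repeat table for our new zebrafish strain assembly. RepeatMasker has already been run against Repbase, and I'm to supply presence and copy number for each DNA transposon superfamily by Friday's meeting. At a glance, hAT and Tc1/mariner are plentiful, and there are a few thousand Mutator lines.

Tallying the class column would only give me the library's opinion back. One misnamed consensus miscounts all its copies, and zebrafish Mutator entries have lacked a credible MULE transposase. Releases change, so I'll examine ours.

I'll fetch each family's consensus, translate six frames, and align against independent, trusted catalytic domains of its supposed superfamily, looking for the DDE residues and flanking blocks. Families count if they pass, or share termini and target site duplications with one that passes. If no Mutator family does, that cell reads "none confirmed", with the thousands footnoted.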